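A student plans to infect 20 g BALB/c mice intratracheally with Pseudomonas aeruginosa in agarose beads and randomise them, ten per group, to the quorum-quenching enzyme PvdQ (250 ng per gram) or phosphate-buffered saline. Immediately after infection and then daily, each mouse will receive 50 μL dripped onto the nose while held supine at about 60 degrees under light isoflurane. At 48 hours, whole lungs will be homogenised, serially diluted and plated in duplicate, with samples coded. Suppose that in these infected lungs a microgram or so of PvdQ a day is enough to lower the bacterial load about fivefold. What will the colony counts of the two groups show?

Let's imagine that the two groups come out identical, despite good randomisation, coding and duplicate plates. Working backwards, the step none of those checks can see is delivery. The bacteria went straight into the trachea, but the enzyme went onto the nose, where it could linger or be swallowed.

How much would we have to lose? At 250 ng per gram, a 20 g mouse receives 5 µg daily, and we need about 1 µg, so more than roughly 80% must go astray. That could happen with a few microlitres in an awake mouse. Here, though, we have 50 µL, far more than the nose holds, given to an anaesthetised animal tilted head up. These are the usual conditions for getting liquid aspirated into the lungs. As a rough estimate, half arrives, giving us 2 to 3 µg, and even a third would suffice.

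Could the enzyme then miss the bacteria inside the beads? Beads and aspirated liquid both travel down the airways, agarose is porous to proteins of this size, and the homoserine lactone signals that PvdQ destroys diffuse out anyway. Patchy coverage may add scatter between mice, but it is unlikely to erase the effect.

So we expect the PvdQ group to have about fivefold fewer colony-forming units per lung at 48 hours, roughly 20% of the saline value or 0.7 log10 lower. Individual mice may overlap, but nasal dosing should deliver enough enzyme to show the difference.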